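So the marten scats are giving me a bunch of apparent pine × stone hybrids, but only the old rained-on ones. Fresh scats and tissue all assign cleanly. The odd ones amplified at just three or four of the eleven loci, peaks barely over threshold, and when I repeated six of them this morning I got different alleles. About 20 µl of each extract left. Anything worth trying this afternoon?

Those are almost certainly genotyping errors from degraded DNA, so record them as failed samples for now. With so little template, alleles drop out and stutter or stray DNA gets called, which explains the changing repeats. Three or four loci also carry so little information that assignments drift towards the middle and look hybrid.

The best use of this afternoon is a short mitochondrial species assay, ideally under 200 bp, if you have primers. Run 2 µl in duplicate with extraction blanks, water and both species as controls. Mitochondrial DNA often amplifies when nuclear loci fail, and sequencing the product will also catch fox or polecat scats. It identifies only the maternal line, so it can rescue a distribution record but can't test for hybrids.

To see whether any nuclear genotypes are recoverable, take three or four extracts and amplify your shortest loci using 2 µl neat and 2 µl of a 1:5 dilution, with BSA at about 0.4 µg/µl. Also add 2 µl of each to a reaction containing good marten DNA, alongside that DNA alone. If dilution helps or the extract suppresses the control, you have inhibition, and dilution or a cleanup is worthwhile. If the control is unaffected, there is too little intact DNA, which is my bet after rain. Extra cycles won't make those calls reliable.

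For any that improve, use the remainder for replicate PCRs, accepting heterozygotes when each allele appears at least twice and homozygotes after at least three matching results. You have only about ten reactions per extract, so favour the short loci that best separate the species.

Otherwise, re-extract any leftover scat or collect fresh ones from those sites. Apply one quality rule to the whole dataset, such as eight of eleven confirmed loci, and rerun the assignment. If anyone needs convincing, cut your clean genotypes down to the same three or four loci and see how many become "hybrids".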